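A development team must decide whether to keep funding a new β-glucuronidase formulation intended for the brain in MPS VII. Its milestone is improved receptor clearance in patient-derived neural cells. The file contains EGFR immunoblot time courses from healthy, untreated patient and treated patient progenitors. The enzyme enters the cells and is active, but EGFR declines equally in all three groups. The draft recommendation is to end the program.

**Do these data justify stopping?**

They do not. The untreated cells already match healthy ones, so even a perfect formulation would show no correction. MPS VII can spare EGFR while blocking clearance of the raft-dependent coxsackievirus and adenovirus receptor (CAR), and that reversible block can be absent until progenitors become neurons.

**Which experiment should inform the funding decision?**

The team should differentiate the cells and assay both receptors in all three groups, since changing only the stage or only the receptor could still miss the defect. Separate wells receive EGF or canine adenovirus type 2 fiber knob protein, under conditions that produce clear loss in healthy neurons. For each receptor, percent remaining is 100 times the actin-normalized signal divided by its baseline value.

**Which outcomes would meet or fail the milestone?**

It is met if untreated neurons retain CAR and treatment shifts them toward healthy values. Retention despite treatment counts against the formulation. If neither receptor persists, the assay cannot judge efficacy. The expected pattern rests on little patient material, so confirmation in additional or isogenic lines is prudent.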